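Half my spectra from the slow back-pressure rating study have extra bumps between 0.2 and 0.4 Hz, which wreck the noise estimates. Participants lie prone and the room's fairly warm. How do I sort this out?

Breathing is the best bet, since 0.2 to 0.4 Hz is 12 to 24 breaths a minute. Lying prone, each breath rocks the head and presses on electrodes, and the wandering rate makes broad bumps. Sweat may add to it, but mostly causes slower drift.

Record a few people with a respiration belt, including a few minutes without stimulation, and ask them to breathe faster briefly. If the bump follows, you have your answer. In existing data, see whether it's worst in channels touching the support, or everywhere, which suggests the reference.

Use a face cradle that clears the electrodes, support the chest and pelvis, and secure the leads with some slack. Cool the room to about 20 °C. If that isn't enough, try a forward-leaning massage chair. Avoid pacing breaths during the task, as that concentrates the artefact and distracts from rating.

For the recordings you have, re-reference if needed and remove only clearly respiratory ICA components. Use long, whole-cycle windows so that noise bins sit close to each target, and take their median. If pressure cycles near 0.1 Hz and people rate continuously, score the fundamental alone for everyone. That avoids both the noisy band and the narrow peaks that rating can add at 0.2 and 0.3 Hz. Otherwise, drop the affected harmonics for everyone if cleaning fails.

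Keep the belt on in future, because breathing can lock to the pressure cycle and inflate the tagged peaks themselves. Include some blocks without rating too, to check that the fundamental holds up and whether any harmonics are worth keeping.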